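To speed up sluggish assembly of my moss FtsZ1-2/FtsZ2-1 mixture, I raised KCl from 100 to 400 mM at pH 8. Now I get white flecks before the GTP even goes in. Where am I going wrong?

The extra KCl is the likeliest trigger, and pH 8 is probably too low as well. Unlike most FtsZs, Physcomitrella FtsZ1-2 and FtsZ2-1 aggregate near neutral pH and in high salt, so adding potassium or lowering pH to speed assembly precipitates them.

1. Exchange fresh aliquots into 37.5 mM glycine-KOH at pH 10, 100 mM KCl, 5 mM magnesium chloride and 5% glycerol. Avoid sodium, which inhibits activity. This buffer isn't a proven optimum, so test your constructs on a small scale.
2. Mix the old and new reactions without protein. If flecks form, remake the stocks and look for phosphate carryover, since magnesium phosphate can precipitate at alkaline pH.
3. Test each protein alone and the mixture at pH 8 and 10, with 100 mM KCl and no GTP. Spin and run pellets and supernatants on a gel. Pelleting only at pH 8 implicates pH, while pelleting at both suggests a damaged stock.
4. Clear the stocks at about 100,000 g for 20 minutes at 4 °C and remeasure their concentrations. Assembly needs more than roughly 2 µM soluble protein.
5. Start with 7.5 µM of each protein and 5 mM fresh GTP at 25 °C, alongside a GDP control. Follow scattering for ten minutes, and adjust the rate by titrating protein at 1:1.

Thin protofilaments scatter little light and aggregates scatter strongly, so confirm GTP-dependent filaments by negative stain. Low GTPase activity is normal here. If filaments remain scarce, purify fresh protein, using pH 9.5 glycine buffer with glycerol from lysis onward.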